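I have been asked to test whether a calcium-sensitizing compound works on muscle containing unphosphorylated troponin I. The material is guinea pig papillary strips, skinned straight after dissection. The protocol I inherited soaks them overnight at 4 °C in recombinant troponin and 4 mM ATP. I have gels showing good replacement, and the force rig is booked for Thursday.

Fresh tissue sitting all night in ATP is what catches my eye. Its own kinases could phosphorylate the new troponin without any added cAMP, so I might test the compound on the wrong state despite good replacement. Treating beforehand would let phosphate creep back.

On Thursday I will rinse out ATP and EGTA, incubate for one hour at room temperature with lambda phosphatase (3,000 units/mL, 1 mM MnCl₂), wash and record at once. Neighbouring proteins will lose phosphate as well. Guinea pig may differ from rat, so I want Phos-tag confirmation of below 0.1 mol Pi/mol.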